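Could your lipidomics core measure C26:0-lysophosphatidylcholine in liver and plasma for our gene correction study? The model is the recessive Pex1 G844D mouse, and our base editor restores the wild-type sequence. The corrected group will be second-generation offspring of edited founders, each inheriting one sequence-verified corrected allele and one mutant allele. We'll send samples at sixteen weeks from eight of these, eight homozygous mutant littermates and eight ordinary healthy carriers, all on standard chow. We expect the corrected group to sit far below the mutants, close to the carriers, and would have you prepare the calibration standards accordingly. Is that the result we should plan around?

For your expectation to hold, the corrected allele has to make working PEX1 in the relevant cells, one copy has to restore peroxisomal oxidation, and C26:0-lysophosphatidylcholine has to reflect that at sixteen weeks.

My first concern with base editing would be mosaicism, since uncorrected cells could keep supplying the lipid to plasma. But your animals inherit the allele through the germline, so every cell carries it from conception. That also means there is no stored lipid from an earlier diseased period to clear. A bystander edit could spoil the protein despite a repaired codon, but you have verified that the inherited sequence is wild type. Off-target edits could persist from the founders, although they are unlikely to affect this pathway, and unlinked ones would segregate among the mutant littermates too.

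Is one good copy enough alongside G844D? PEX1 works in a complex with PEX6, so interference by mutant subunits is conceivable. However, the model is recessive, and your healthy carriers have the same pairing of normal and mutant protein, so they test that point directly.

The measurement itself is well suited to the question. This lipid accumulates when peroxisomal oxidation of very long chain fatty acids is impaired, and shared chow and age remove the obvious confounders. The allele retains some function, so the size of the elevation may differ between liver and plasma, but that gives me no reason to expect corrected animals to differ from carriers. Eight per group should resolve a large separation.

Yes, I would plan with good confidence on corrected mice sitting close to carriers and well below mutants. This is a routine LC-MS/MS measurement with a deuterated internal standard, and the usual calibration curve spanning carrier through mutant concentrations should serve for each sample type.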